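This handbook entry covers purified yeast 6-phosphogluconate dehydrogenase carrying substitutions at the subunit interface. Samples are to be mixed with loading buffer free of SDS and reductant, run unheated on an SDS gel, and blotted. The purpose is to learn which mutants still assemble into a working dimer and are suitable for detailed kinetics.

1. Begin with wild type and a mutant known to be severely impaired, because dimer intensity can mislead. With purified human G6PD on such gels, wild type is mostly monomer, whereas certain poorly active variants persist as a slow dimer. That finding varies among laboratories, and for our enzyme it is only a reason to test.
2. Match protein concentration, buffer and incubation time, and load immediately, since handling can change the proportions of the bands.
3. Divide the signal in the monomer and in each dimer-region band by the lane total, over three or more runs. Pooling the dimer bands could conceal a change in one.
4. Measure NADPH formation at 340 nm in the same preparations, so that each pattern is tied to function.
5. If the impaired control reliably gains a slow dimer and loses monomer, flag mutants that resemble it. Otherwise, judge them by activity, thermal stability and size-exclusion chromatography.
6. Assay the unflagged mutants too, because an ordinary lane can hide a defect. Advance as working dimers those with normal activity and stability that elute like wild type.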